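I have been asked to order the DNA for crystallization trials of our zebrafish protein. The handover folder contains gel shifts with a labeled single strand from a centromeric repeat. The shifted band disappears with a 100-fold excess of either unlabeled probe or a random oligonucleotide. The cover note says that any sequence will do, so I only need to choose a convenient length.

I can't choose a sequence from these gels. At that excess, even a much weaker ligand can take the protein off the probe, and nobody tested the complementary strand, which might bind far more tightly. I could spend months crystallizing the wrong complex. First I'll titrate the protein by surface plasmon resonance against each strand, the duplex, and scrambles of matching length and composition. Then I'll compare apparent dissociation constants and build the trials around the tightest binder. Convenience can decide only if the affinities are similar.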